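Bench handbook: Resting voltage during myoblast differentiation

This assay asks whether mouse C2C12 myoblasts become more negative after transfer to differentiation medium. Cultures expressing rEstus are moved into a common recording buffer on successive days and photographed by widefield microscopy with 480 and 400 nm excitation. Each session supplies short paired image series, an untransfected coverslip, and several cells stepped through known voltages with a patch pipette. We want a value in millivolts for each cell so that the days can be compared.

1. **Measure both channels in a narrow strip that follows the cell edge at 480 nm.** Match its width to the bright border. Even an empty-looking interior may contain sensor that fluoresces strongly at 400 nm, probably in acidic organelles. This pool does not follow surface voltage, and including it makes cells seem less negative. If the pool changes during differentiation, it could create or conceal a trend.

2. **Inspect the strip on the 400 nm image.** Erase sections that touch internal spots or lack a distinct membrane signal. Exclusion is essential because the untransfected coverslip has no trapped sensor to subtract, and calibration can compensate only for an average amount.

3. **Use frames taken after the first second or so of light.** Earlier frames are affected by photoswitching.

4. **Subtract each channel's background from its strip mean, then divide 480 by 400 to obtain R.** The pixels must match so that both values describe the same membrane. Estimate the 400 nm background carefully, since autofluorescence competes with this faint signal.

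5. **Calibrate on strips from the patched cells.** Keep the optics and buffered pH unchanged, because both influence R. Fit the upper limit Rmax, range ΔR, midpoint Vhalf, and slope factor k in R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Curves from different cells should nearly agree.

6. **Convert with V = Vhalf − k·ln[ΔR/(Rmax − R) − 1].** Treat the flat ends of the curve as unreliable, since R barely responds there.

7. **Verify the approach in myoblasts.** The case for edge selection rests on qualitative observations in HEK293T cells. Examine both wavelengths at each stage, try several strip widths, and go narrower if added interior reduces R. Apply 1 µM gramicidin, which should bring readings to around 0 mV, and search strongly positive cells for internal 400 nm fluorescence.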